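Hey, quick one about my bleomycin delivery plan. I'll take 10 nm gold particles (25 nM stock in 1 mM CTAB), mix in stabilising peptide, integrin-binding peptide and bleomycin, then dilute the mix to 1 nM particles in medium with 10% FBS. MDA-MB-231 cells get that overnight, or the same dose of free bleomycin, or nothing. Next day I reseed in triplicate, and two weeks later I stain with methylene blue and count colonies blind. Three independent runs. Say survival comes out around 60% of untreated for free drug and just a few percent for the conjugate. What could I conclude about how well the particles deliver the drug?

At face value, going from 60% survival to a few percent at the same dose suggests the particles get much more bleomycin into cells. That's plausible, since free bleomycin crosses membranes poorly.

The trouble is the CTAB. Diluting 25 nM stock to 1 nM is only 25-fold, and with no cleanup step, your cells sit overnight in about 40 µM cationic detergent. CTAB damages membranes and mitochondria at roughly a few to ten micromolar. Serum will bind some, but you can't count on 10% FBS to neutralise that much. Only the conjugate arm gets it, and it could cause the entire drop, either by killing directly or by letting free bleomycin leak in. Replicates and blinding won't separate those effects.

So you couldn't conclude anything about delivery from this result. Switch to citrate particles, or remove the CTAB after peptide coating, and check the drug loading. Then add drug-free particles, plus the particle-free filtrate with and without bleomycin. Extra killing that survives those controls would support better delivery.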